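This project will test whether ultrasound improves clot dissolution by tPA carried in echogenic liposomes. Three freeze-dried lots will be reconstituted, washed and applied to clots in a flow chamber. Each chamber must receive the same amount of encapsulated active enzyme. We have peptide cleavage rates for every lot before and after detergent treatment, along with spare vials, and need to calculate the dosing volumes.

**Basis for dosing.** Volumes will be calculated from activity protected against PAI-1. Enclosed tPA can cleave small substrates without lysis, so the existing detergent increments may understate the payload and lead us to add far too much suspension. PAI-1 is a protein and inhibits only the exposed enzyme.

**Measurements.** Each lot will be pelleted at 14,000 × g for 20 minutes, washed, and resuspended at 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4. Washing may remove about half the activity, so we will assay the suspension actually used for dosing, alongside matched free tPA.

Four equal-volume aliquots will receive buffer (A), PAI-1 (B), Triton X-100 (C), or both (D). Treatment with 0.5% Triton will precede a fourfold molar excess of active PAI-1, each lasting five minutes at room temperature. Samples will be diluted 40-fold, then serially, in buffer containing 1 mg/mL BSA. We will combine 100 µL with 100 µL of 2 mM Pefachrome tPA and take blank-corrected initial slopes at 405 nm, where rate is proportional to concentration.

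**Acceptance.** Free tPA must be almost fully inhibited, B must plateau as PAI-1 increases, and D must lie well below B. Activity remaining in B will then be treated as the payload, and will not be grounds for rejecting a run.

**Calculation.** The enclosed fraction will be B/A, with D/C reported as background. Dosing volume will equal the target enclosed activity divided by the product of this fraction and total activity per mL. We will also report each dose's exposed activity, which can dissolve clots too.

**Uncertainty.** Support comes from one formulation, and findings elsewhere vary. For each lot, we will therefore divide C by the fold change that Triton causes in free tPA activity. If this corrected C clearly exceeds A, we will use it to estimate the fraction as 1 − (A − B)/C.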